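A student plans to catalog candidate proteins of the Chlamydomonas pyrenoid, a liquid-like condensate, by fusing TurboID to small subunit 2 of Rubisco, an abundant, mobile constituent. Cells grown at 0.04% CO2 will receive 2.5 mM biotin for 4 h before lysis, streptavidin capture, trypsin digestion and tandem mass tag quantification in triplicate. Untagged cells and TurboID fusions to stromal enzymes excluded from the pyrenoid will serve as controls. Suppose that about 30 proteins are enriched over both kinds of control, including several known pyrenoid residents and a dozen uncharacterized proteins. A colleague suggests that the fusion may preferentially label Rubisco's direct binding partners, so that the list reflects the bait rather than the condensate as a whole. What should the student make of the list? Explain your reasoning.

The list reads as a good set of pyrenoid candidates, since it recovers known residents and the stromal controls discount general chloroplast labeling. The colleague's concern would undo this if TurboID reached only proteins bound to Rubisco. However, reactive biotin travels roughly 10 nm, about the width of one Rubisco, and the bait is densely packed and mixes throughout the matrix. Over four hours, matrix proteins will repeatedly come within range whether or not they bind it. Direct partners may label somewhat more strongly, but labeling will extend well beyond them. The student should treat all 30 as candidate pyrenoid proteins and prioritize the dozen uncharacterized ones for localization.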